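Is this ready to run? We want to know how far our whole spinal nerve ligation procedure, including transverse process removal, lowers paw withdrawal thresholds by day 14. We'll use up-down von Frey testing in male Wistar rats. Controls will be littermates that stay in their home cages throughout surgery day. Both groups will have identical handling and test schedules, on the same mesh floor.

Habituation to repeated testing is the usual worry, but your matched schedules cover that.

I looked harder at the baseline, because a control procedure that pushes the readout the same way as the treatment narrows the gap between them. In cell imaging, an anchor installed to recruit a lipid-destroying enzyme can itself, for unknown reasons, reduce a protein's membrane signal, leaving the enzyme less to remove.

Your field's version is the sham rat. Two weeks after bone removal, it can have normal thresholds and weight bearing yet overreact to strong forces. Labs differ on this, so anyone calling shams recovered should grade responses well above threshold and compare the change in curve area with that in naive rats.

That problem requires operated controls, however, and yours never go to surgery. They are the right baseline for the effect of the whole procedure. Run the threshold comparison as written.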